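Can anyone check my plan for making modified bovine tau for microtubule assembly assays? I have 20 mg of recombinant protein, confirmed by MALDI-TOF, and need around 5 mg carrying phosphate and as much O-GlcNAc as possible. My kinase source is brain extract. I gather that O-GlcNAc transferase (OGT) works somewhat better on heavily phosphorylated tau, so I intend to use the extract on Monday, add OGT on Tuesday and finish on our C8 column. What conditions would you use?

Isolate the sugar-rich tau on C8 before it ever meets the extract. The column can enrich glycosylated tau while it is unphosphorylated, but a handful of phosphates is enough to lose that separation, probably because the assorted phosphoforms blur a small retention difference. Your schedule gains at most about 1.4-fold from OGT and leaves you with whatever occupancy the reaction delivers. Sugar, meanwhile, has little effect on total phosphorylation.

1. Incubate about 0.8 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6 and 31°C for three days.
2. Heat to 75°C for 15 minutes and spin. Run the supernatant on C8 with roughly 20–40% acetonitrile in 0.1% TFA over 25 minutes, taking narrow cuts.
3. Measure each cut by MALDI-TOF. Subtract the starting mass and divide by 203 Da for the mean sugar count. Set aside the best cuts, choosing the cutoff with your 5 mg target in mind.
4. Lyophilize the poor cuts, desalt into ammonium bicarbonate to remove acid, and lyophilize again. Put them through steps 1–3 once more and merge the good pools. Budget on retaining about a third of your input.
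5. Desalt, then incubate at 100 µM tau with extract and Mg-ATP at 37°C, starting with five hours. Include 10 µM PUGNAc, because the extract's O-GlcNAcase would otherwise remove sugar. Treat unglycosylated tau alongside it.
6. Heat, spin, desalt and lyophilize, keeping everything. The further mass gain divided by 80 Da estimates the phosphate count.

Pilot both the separation and the kinase step with your bovine construct. The final advantage over your order is not well quantified, so carry an aliquot through each route if you want a figure. Also expect a mixture in which phosphorylation next to a sugar may be reduced. GSK3β in particular can be blocked when sugar occupies a residue it needs.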